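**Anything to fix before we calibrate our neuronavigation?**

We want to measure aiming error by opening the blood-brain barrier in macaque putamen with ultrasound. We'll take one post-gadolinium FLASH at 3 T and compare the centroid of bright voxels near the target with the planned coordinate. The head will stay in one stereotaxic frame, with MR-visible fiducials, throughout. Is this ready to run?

**Best answer**

Head movement between sonication and imaging is the usual worry, but your frame and fiducials cover that.

Look instead at how the voxels are chosen, which is by intensity alone. A centroid is pulled toward everything that passes the cutoff, including marker that has never left its carrier.

FLASH shows gadolinium in blood as well as in tissue. Perforating vessels below the putamen could drag the centroid downward, and you might "correct" an accurate aim. MPRAGE could shift it too, by hiding the fainter parts of the opening.

Locate the opening on T1-SPACE, a 3D variable-flip-angle turbo spin echo that combines subdued tissue contrast with suppression of flowing blood. Start at TR 700 ms, TE about 6.4 ms and 0.5 mm isotropic voxels. Success elsewhere has been uneven, so compare it with FLASH in your first sessions and make sure that large vessels go dark. View each focus in three planes to exclude slow veins before computing the centroid.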